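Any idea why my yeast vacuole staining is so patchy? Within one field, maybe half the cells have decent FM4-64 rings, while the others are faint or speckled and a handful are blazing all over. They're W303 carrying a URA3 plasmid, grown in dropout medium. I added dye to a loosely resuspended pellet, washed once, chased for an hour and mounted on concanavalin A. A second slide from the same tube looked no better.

My best bet is uneven labelling from adding dye to a partly resuspended pellet. FM4-64 enters the first membranes it meets, so cells inside clumps get little. The blazing cells are probably dead, since dye floods their internal membranes. Your second slide argues against a one-off mounting problem.

Look at the same field in DIC or brightfield, and chase any remaining cells for another 30 minutes in warm medium. That helps separate three causes:

1. With poor mixing, faint cells look healthy and stay faint. Disperse the pellet completely before it meets the dye.
2. With slow trafficking, speckles turn into rings. This is common in dense dropout cultures, so use log phase cells and a longer chase with glucose present.
3. With an unhealthy population, poorly stained cells tend to be unbudded or granular. Cells that lose the plasmid starve for uracil, and a toxic insert adds to the trouble. Start from a fresh transformant and compare with empty vector.

For the next attempt, grow cells in selective medium for at least two doublings to OD 0.4 to 0.6. If your W303 is ade2-1, add adenine to about 100 mg/l, because adenine-limited cells accumulate a fluorescent vacuolar pigment. An unstained sample will reveal this.

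Pellet 1 ml, resuspend thoroughly in 50 µl YPD, and add 50 µl YPD containing 40 µM dye. Label for 20 minutes at 30°C in the dark, wash twice, then shake in 3 ml YPD for an hour. Plasmid loss is minor over that time, but keep your own medium if expression depends on it. Rinse and mount in synthetic medium with glucose, since YPD fluoresces and interferes with sticking to concanavalin A.

If speckles persist, stain the lumen with 100 µM CMAC for 20 minutes to see whether they are really fragmented vacuoles. A few blazing cells are normal, so exclude them and set your exposure on the rest.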